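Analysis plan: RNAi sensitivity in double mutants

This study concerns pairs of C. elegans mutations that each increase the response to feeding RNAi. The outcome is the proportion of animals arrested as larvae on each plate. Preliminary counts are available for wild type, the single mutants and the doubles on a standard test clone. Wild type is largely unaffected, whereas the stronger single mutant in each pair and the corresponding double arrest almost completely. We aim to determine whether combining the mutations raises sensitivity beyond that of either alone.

Dose selection will have the greatest influence on the result. Since the clone is weak in wild type, the mutants may lie just beyond an arrest threshold, and a 1.5-fold dilution could take them almost to baseline. A conventional series of 100%, 50%, 25% and 10% could therefore contain no informative dose.

1. We will match RNAi and empty-vector cultures for density and prepare mixtures containing 100%, 85%, 75%, 67% and 50% RNAi culture. The percentage is 100 × RNAi volume / total volume, so 67% is two parts RNAi to one part vector.

2. We will pilot these on the more sensitive single mutant, adding a double if plates permit.

3. The working dose will be the strongest mixture that gives roughly 5–20% arrest in that single mutant. We will not seek a half-maximal response, because the hypothesis concerns only an increase.

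4. If arrest collapses between neighboring mixtures, we will try the weaker one on the doubles or test an intermediate. We will go below 50% only if arrest remains high there.

5. Each double and both its singles will be scored on the same plate batch, since slight dose differences matter on a steep curve. Every genotype will also receive vector alone. We will avoid high temperatures, at which many synMuv B mutants arrest without RNAi.

6. We will report the difference in arrest between the double and each single within batches. A batch with all strains near zero or all near 100% will be classed as uninformative and repeated at an adjusted dose.

7. We will confirm enhancement with a second, inherently weak clone, such as myo-2. An increase over both singles will count as support for separate pathways only if both alleles are null.

The proposed spacing and target range rest on sparse evidence. Strain and induction conditions may shift the window, so our own pilot will determine the dose.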